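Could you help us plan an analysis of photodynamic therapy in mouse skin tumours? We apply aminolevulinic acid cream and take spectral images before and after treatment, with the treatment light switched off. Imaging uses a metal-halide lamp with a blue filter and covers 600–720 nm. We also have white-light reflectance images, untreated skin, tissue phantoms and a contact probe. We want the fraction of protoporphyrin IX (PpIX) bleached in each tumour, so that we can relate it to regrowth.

Ordinarily you would fit PpIX above a downward-sloping autofluorescence background and take the ratio of the amplitudes. With a filtered lamp, however, reflected leakage can make the true background climb toward 720 nm. A fit that prohibits this will probably underestimate the faint PpIX left after treatment, exaggerating bleaching, and may assign leakage to photoproducts.

First, change the model to F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60. Constrain a and the photoproduct amplitudes cₖ to be nonnegative. Fit b₀ and b₁ without sign restrictions, separately for every pixel and time point. Everything else depends on that freedom.

Second, look at residuals from PpIX-free phantoms, untreated skin and shiny spots. Keep the line unless a repeatable pattern calls for curvature or a measured leakage spectrum. The expected bias has not been measured, so insert known PpIX signals into your blanks and see how much each model recovers.

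Third, calculate s²(AᵀA)⁻¹, where s² is the pixel's residual variance and A is the design matrix. Derive the 99.99% confidence half-width h for a, and draw maps with opacity max(0, 1 − h/a), or zero if a is zero. Avoid a universal cutoff, because blood strongly affects detectability.

Fourth, account for optical changes during treatment by calculating C = K·a/(Rx·Rm^p). Here Rx and Rm are calibrated reflectances at 465–485 and 625–645 nm. Establish K, p and limits on the correction from phantoms covering your absorption and scattering range. This correction is unreliable below about 1% blood, which may include pale skin.

Fifth, test dilutions against matched blanks, requiring a contrast-to-noise ratio above three, and compare with your probe. Support for this approach is limited and comes from brain imaging.

Finally, report 1 − C(after)/C(before) from each tumour's mean values. Where remaining PpIX is undetectable, use its upper confidence limit to give a lower bound on bleaching.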